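**Constitutive Cdh5-Cre also targets sensory neurons**

In mice carrying constitutive Cdh5-Cre (VE-cadherin-Cre, JAX 033055) and a Rosa26 lox-stop-lox transgene, nearly all adult lumbar dorsal root ganglion (DRG) and nodose neurons express the transgene, along with endothelium. Treating this driver as endothelial-specific can therefore make you blame vessels for a neuronal effect. For example, activating an oxidant-generating enzyme in this cross causes sensory ganglion degeneration, ataxia and cardiac hypertrophy.

A possible but unconfirmed explanation is brief Cdh5 promoter activity in fetal sensory ganglia, which would remove the stop cassette permanently. Alternatively, this particular Cre transgene may be misexpressed in neurons, perhaps into adulthood.

**Repeat with Tie2-Cre**

1. Cross the same allele to Tie2-Cre (JAX 008863). This gives arterial expression without detectable expression in DRG neurons, and the same enzyme then causes neither ataxia nor hypertrophy.
2. Confirm that the transgene is active in vessels with both drivers.
3. If your organ has vagal sensory input, stain the nodose ganglion, because it isn't established that Tie2-Cre spares it.
4. Compare phenotypes under identical treatment. If Tie2-Cre spares the relevant neurons, a shared phenotype supports an endothelial origin, though both drivers can also target blood cells. A phenotype confined to Cdh5-Cre implicates neurons, although endothelium may still contribute.

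An inducible Cdh5 driver activated in adulthood might also spare neurons, but needs validating first.

**Stain ganglia before relying on Cdh5-Cre alone**

Stain DRG and the ganglia supplying your organ from untreated adults for the transgene, NeuN and an endothelial marker. Use vessels as the positive control and Cre-negative, allele-positive littermates as the negative control. If Cre-negative tissue shows transgene signal, resolve leak or background first. If only vessels express the transgene, proceed for those tissues. If neurons do too, change drivers. This reveals whether neurons are targeted, but not why.

**Where Cdh5-Cre still serves**

The pattern is known for one Cre strain with one allele, Rosa26 HyPer-DAAO, in C57BL/6 mice. It isn't established for other Cdh5 lines, alleles or sensory ganglia.

Sympathetic stellate neurons and cardiac myocytes show no detectable expression. However, nodose neurons supply the heart, so sparing myocytes doesn't make a cardiac phenotype endothelial. The cross remains suitable for imaging vessels in untreated mice if you identify them by endothelial marker and shape. It also suits acute activation of the enzyme in endothelial cells purified from untreated mice.

If sensory neurons cannot affect your readout, keep Cdh5-Cre. If they can, repeat with Tie2-Cre before calling the result endothelial.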